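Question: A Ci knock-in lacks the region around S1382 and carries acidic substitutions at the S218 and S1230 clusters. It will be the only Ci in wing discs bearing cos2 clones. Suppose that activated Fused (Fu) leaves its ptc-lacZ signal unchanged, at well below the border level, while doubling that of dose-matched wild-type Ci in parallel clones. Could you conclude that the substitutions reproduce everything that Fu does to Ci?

Model answer: An inactive kinase is the obvious explanation for a flat result, but the wild-type response excludes it.

The difficulty is that a lack of response is being attributed to the sites that were mimicked, although other sites are gone and a regulator is absent. A target may ignore an input because it is already fully modified, or because it can no longer use that input in the chosen background. Both give the same measurement.

This protein has lost the Fu site S1382, and the cells have lost Cos2, which probably helps Fu activate Ci through an incomplete set of sites. No rise would be expected whether or not the mimics were complete. Calling the variant Fu-independent could therefore conceal a substantial response in normal cells.

Without Cos2, Fu strongly stimulates Ci whose sites are intact, but fails to stimulate and often inhibits variants missing a cluster, including hyperactive deletions that respond strongly with Cos2. Variants combining lost sites with acidic mimics barely change, though the evidence is limited and the inhibition unexplained. The conclusion is thus only that Fu has no net effect in these clones. To go further, express Fu in smo clones with and without Cos2, subtract matching no-Fu baselines and test two-sided. Restore the S1382 region to see what the mimics do by themselves. Before calling the variant unresponsive, also compare its anterior-posterior border with and without Fu kinase activity.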